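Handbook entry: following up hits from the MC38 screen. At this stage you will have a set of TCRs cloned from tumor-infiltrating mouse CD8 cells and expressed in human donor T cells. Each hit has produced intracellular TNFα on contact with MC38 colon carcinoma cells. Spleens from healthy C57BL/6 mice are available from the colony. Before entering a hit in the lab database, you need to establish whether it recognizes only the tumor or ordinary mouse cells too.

1. Make CD107a your main readout, with TNFα beside it. Splenocytes can provoke clear degranulation with barely any TNFα, probably because they present little antigen. Simply repeating the tumor assay could pass self-reactive hits.
2. Coexpress mouse CD8α and CD8β, because human CD8 works poorly with mouse MHC.
3. Plate hits and several irrelevant TCRs with medium, MC38, and dye-labeled fresh and cultured splenocytes, since culture may expose reactivity. Titrate a known peptide with its TCR to establish sensitivity.
4. Add fluorescent anti-human CD107a immediately, because surface exposure is brief. Add brefeldin A and monensin after one hour to retain TNFα and protect the antibody signal.
5. Stain at five hours. Gate live, dye-negative cells bearing mouse TCRβ and CD8 to exclude targets.
6. Subtract the higher of the medium and irrelevant-TCR backgrounds separately for each marker, since their baselines differ. A reproducible excess above three control standard deviations on splenocytes means self-reactivity, even for CD107a alone. Confirm weak signals by class I blockade.
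7. Enter "provisionally tumor-specific" only when both markers are negative and controls work, because other tissues remain untested.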